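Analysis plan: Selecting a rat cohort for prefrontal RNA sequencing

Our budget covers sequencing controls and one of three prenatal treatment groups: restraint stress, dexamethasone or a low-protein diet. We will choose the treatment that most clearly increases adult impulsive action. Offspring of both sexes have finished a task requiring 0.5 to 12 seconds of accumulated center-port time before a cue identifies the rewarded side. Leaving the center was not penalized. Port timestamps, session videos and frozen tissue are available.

The selection will rest on two primary outcomes. A premature initiation is a withdrawal before the cue followed by a quick return, with no reward-port visit. A false alarm is a withdrawal ending in reward-port entry before the cue. Initiations cost less effort and tend to be roughly two to seven times as frequent. Ranking treatments on false alarms alone could therefore pass over an affected group and commit our budget to the wrong tissue.

An analyst blind to treatment will reconstruct all withdrawals from the timestamps. Their duration distribution will determine cutoffs for sensor flicker and extended absences, and video review will confirm that real initiations are retained. After excluding correction trials, we will divide each rat's event counts by its trial count, permitting multiple events per trial.

Both rates will be plotted against scheduled hold. Holds above four seconds are designated long in advance and will be analyzed separately, because undemanding trials can dilute effects. Mixed models will include treatment, hold category, their interaction and sex, with random effects for litter and rat. We will refit without extreme animals and compare completed trials and mean reaction times to screen for altered learning, motivation or motor ability.

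Attention will be assessed separately through reaction-time skewness for each rat and hold category, calculated as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], where x denotes a reaction time, n the number of trials and s the sample standard deviation. High values must persist after removal of the slowest trial.

We will report both outcomes with confidence intervals, since initiations are not known to be more sensitive for every treatment. A robust long-hold increase in either, allowing for multiple comparisons, will qualify a group, and the largest standardized increase will decide among qualifiers. Without independent activity measurements, we will acknowledge that hyperactivity may contribute to the selected phenotype.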